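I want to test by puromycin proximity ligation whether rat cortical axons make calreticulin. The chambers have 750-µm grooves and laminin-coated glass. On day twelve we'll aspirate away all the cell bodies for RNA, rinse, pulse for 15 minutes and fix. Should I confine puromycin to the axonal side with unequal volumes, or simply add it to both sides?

You'll be reading a birthplace from a tag that stays on its product, and such tags can turn up far from their source. In PET cell tracking, radioactive metal shed by dying cells collects in bone and suggests cells that aren't there.

For that to mislead, there must be a source elsewhere. In intact neurons there is: puromycin given only to cell bodies can produce axonal puncta across these grooves within 15 minutes. Your cell bodies, however, will be gone before any label arrives, and whatever they exported earlier carries no puromycin.

So add it to both sides. Pulse, fix immediately, and count puncta per tubulin-positive area against the usual inhibitor-pretreated background. Specific signal above that background supports synthesis in the axons.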